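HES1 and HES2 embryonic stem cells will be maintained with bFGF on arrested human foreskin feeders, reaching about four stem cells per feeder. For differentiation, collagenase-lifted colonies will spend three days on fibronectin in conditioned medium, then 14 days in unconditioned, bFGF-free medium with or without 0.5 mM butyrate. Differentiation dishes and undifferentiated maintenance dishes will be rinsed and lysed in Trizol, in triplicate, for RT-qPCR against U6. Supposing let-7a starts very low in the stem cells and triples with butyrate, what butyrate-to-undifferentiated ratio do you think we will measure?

Expect a ratio well below three, and probably below one, so let-7a will appear to fall.

The maintenance dishes are lysed whole, and rinsing leaves the feeders attached. About a fifth of that reference is therefore human fibroblasts, which are rich in let-7a. Lifting colonies leaves most feeders behind, so the differentiated samples contain far fewer, and U6 cannot correct this imbalance.

As a rough illustration, if feeders contain 100 times the stem cell level, with similar U6, the reference becomes (4 + 100)/5, or about 21, giving a ratio near 0.14. Even an elevenfold excess erases the rise. Use sorted or feeder-free undifferentiated cells, and measure feeders alone alongside them.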